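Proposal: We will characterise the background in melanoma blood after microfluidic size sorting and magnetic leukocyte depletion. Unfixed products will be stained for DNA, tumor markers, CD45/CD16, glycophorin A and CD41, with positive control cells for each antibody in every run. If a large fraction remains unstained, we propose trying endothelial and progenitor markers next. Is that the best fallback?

Review: Failed antibodies would be the first suspect, but the controls in each run would expose them.

The fallback keeps the premise of the first attempt, that each unidentified object has a surface waiting for the right probe. When objects have lost that surface, successive probes all fail alike, and an antibody-based cleanup will already have favoured their survival.

Bare nuclei behave this way in your enrichment, and can be large enough to be collected with cells. They can be the commonest background event, considerably ahead of erythroblasts. The proposed markers would consume patient samples while leaving perhaps half the background unidentified.

Please make fluorescent concanavalin A the next addition, or include it from the outset. Establish its threshold with intact cells and deliberately isolated nuclei, because it is not specific to the nuclear envelope. Classify events above that threshold and negative for tumor and lineage markers as bare nuclei, verify their lack of cytoplasm in brightfield, and run healthy blood identically. Added to your three existing classes, this can bring coverage above 90%. Reserve the rarer lineage markers for whatever remains once bare nuclei have been scored and the thresholds rechecked.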